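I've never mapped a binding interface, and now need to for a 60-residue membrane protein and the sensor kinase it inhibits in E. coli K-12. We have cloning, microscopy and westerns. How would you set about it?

I'd scan the small protein by mutagenesis, then test contacts by disulfide crosslinking.

First, set up a GFP or lacZ reporter for the kinase in a strain lacking the inhibitor, and complement with a tagged copy at low expression. Use an AlphaFold complex prediction and conservation to choose about twenty residues for alanine substitution, trying leucine or tryptophan in the membrane helix. Blot each mutant, since instability mimics lost binding.

Test stable but inactive mutants by bacterial two-hybrid (BACTH), keeping both tags cytoplasmic, to help separate lost binding from lost inhibition. An unchanged full-length signal can hide weakened binding, so check those mutants by co-immunoprecipitation at low expression before ruling out a contact. Then mutate the facing kinase residues.

Finally, introduce cysteine pairs, oxidise with copper phenanthroline, and look for a shifted band on nonreducing westerns, with single-cysteine controls. If native cysteines are essential, use pBpa photocrosslinking instead.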